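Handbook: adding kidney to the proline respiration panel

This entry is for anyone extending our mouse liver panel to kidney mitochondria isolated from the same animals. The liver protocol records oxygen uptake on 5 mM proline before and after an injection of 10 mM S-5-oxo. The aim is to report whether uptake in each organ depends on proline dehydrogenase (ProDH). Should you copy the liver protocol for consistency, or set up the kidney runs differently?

Change the inhibitor for kidney. Under these conditions, S-5-oxo lowers liver respiration but has no detectable effect in kidney, for unknown reasons. Both organs use ProDH, so copying the protocol would suggest a false difference in pathway.

1. Run at 37 °C with 5 mM proline and 2 mM ADP. Leave out glutamate plus malate, which hide the proline signal, and succinate, which acts synergistically with proline.
2. Add tetrahydro-2-furoic acid (THFA) in steps up to 10 mM, because it inhibits dose-dependently in both organs. Give a parallel chamber vehicle to account for drift and dilution.
3. Repeat the additions on succinate alone, since a fall there warns of nonspecific respiratory inhibition.
4. If proline respiration does not fall, measure ProDH activity with and without inhibitor. A negative result has meaning only when the enzyme is nearly completely blocked under the same conditions.

S-5-oxo remains acceptable for liver-only work on this protocol. When you want one protocol for the pair of organs, use THFA for both.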